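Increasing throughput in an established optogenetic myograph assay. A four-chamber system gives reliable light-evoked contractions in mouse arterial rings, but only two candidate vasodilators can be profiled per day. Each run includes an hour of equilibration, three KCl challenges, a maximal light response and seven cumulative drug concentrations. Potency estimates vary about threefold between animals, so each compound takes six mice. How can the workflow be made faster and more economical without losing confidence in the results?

I would split the work into a quick screen and a full profile for the best compounds only, comparing each with a reference vasodilator in the same mouse. If the threefold variation reflects shared animal sensitivity, relative potency will cancel much of it. Check your existing data first, because pairing helps little if rings from one mouse vary just as much.

For screening, run three candidates and the reference at two or three concentrations in three mice, rotating chambers. Record vehicle responses in each ring before dosing, and include periodic full time controls. Give the hits seven-point curves with a concurrent vehicle ring, setting animal numbers from the variance of paired log IC50 differences.

Keep the equilibration, but overlap it with the previous run in a warmed, gassed holding bath, under tension if your mounts are transferable. Use two KCl challenges, adding a third only if they differ by more than 10%. Retain one maximal light response, then test drugs against a submaximal contraction. With ChR2, choose an intensity at which 1 µM nifedipine abolishes contraction in spare rings, and move the maximal response to the end. Bright light can alkalinize the cells and apparently admits calcium through ChR2 itself, making L-type blockers look weak.

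Spare rings kept in cold buffer can supply later runs from the same mouse. Before switching, confirm that two or three known dilators give potencies within about twofold of your established values, including in stored rings. Two runs a day would then screen six candidates.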